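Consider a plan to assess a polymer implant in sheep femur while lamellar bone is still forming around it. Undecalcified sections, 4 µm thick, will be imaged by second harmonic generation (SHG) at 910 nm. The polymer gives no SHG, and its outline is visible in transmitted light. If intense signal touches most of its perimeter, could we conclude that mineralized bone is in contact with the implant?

Signal from the implant itself is the obvious worry, but this polymer produces none. The weak link is that a marker shared by immature and finished material is being used to certify the finished kind. Its strength cannot be assumed to separate them, because maturation can change how efficiently a material signals as well as how much is present.

In forming lamellar bone, the immature material is osteoid, and its deep layer is brighter in SHG than the mature bone alongside, although much poorer in fibrils. Early molecular ordering appears sufficient for the signal, which mineral may then weaken. The evidence is limited, and whether this layer adjoins a given implant must be checked. If it does, a soft seam some 8 µm wide would be scored as excellent bone, inflating mineralized contact.

The result would therefore establish only contact with ordered collagen, and the brightest stretches should be suspected of being unmineralized. After SHG, obtain calcium and phosphorus maps from the same section, because so narrow a seam changes from one cut to the next. Superimpose the images by matching osteocyte lacunae. Record bands that border bone and have SHG but little or no mineral as provisional deep osteoid, and score mineralized contact only where the mapped mineral reaches the polymer.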